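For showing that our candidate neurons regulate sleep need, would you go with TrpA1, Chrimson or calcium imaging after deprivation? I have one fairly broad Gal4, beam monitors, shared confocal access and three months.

I would go with TrpA1. It works with your beam monitors, needs no confocal time and leaves room for repeats. Extra sleep during heating only shows that the cells can promote sleep, though, so build the experiment around what happens afterwards.

Raise flies at 21 to 22°C, record two baseline days, heat to 29°C for 12 hours, then record two recovery days. Use about 32 flies per genotype in three runs, with both parental controls, since heat itself changes sleep. Look for sleep that persists after activation, or for a smaller rebound when activation follows overnight deprivation. Check with video and a tap that the flies are asleep and can be roused.

The broad driver is your main weakness, so order a sparser or split-Gal4 line now. Reduced sleep after heating can look like discharged sleep need yet depend on ventral nerve cord cells, even when brain cells induce the sleep. Run the cross with and without tsh-Gal80, confirm with GFP that it removes cord expression but spares your cells, and compare heating and recovery separately. Also test whether silencing with Kir2.1, restricted to adults with temperature-sensitive Gal80, reduces rebound. That is your most direct evidence that the cells are needed.

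Chrimson is better if you need precise timing or heat disrupts your controls, but it requires retinal feeding and red lighting. Imaging is better for asking whether the cells track time awake, although it cannot show that they control sleep. If you get a few confocal sessions, compare rested and deprived brains at the same time of day using CaLexA, which lets you fix samples and image later.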